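Does a label cancel out if every sample carries it? In fission yeast, a fluorescent tag on the wall-building enzyme Bgs1 partly repairs division in cells missing the anchoring protein Pxl1. Normal cells have nothing to repair, so the gap between the strains narrows.

In leaves, two interacting proteins can be located by giving each a piece of a fluorescent protein. When one is a tiny membrane protein, exchanging the pieces can darken one organelle while another still glows, possibly because a targeting signal gets covered.

In both, one attachment affects the things being compared unequally.

**Exercise**

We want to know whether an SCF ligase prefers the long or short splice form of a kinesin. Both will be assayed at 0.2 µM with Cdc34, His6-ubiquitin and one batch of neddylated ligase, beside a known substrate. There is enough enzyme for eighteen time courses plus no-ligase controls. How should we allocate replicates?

**Solution**

Both forms receive the same labelled reagent, as both yeast strains do, and the known substrate could reassure us as falsely as the organelle that stays lit. His6-ubiquitin can suppress modification of one substrate and spare another, for reasons unknown. Whether splice forms differ this way is untested, but if they do, replicates will faithfully repeat a false preference.

Change to untagged ubiquitin at 75 µM, then run all three proteins together on six occasions. Detect with substrate antibodies and compare initial ligase-dependent conversion rates. Count no weak His6 result until it has been retested untagged.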